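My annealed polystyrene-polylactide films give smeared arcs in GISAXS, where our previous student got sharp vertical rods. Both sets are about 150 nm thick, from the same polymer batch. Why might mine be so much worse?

I'd first suspect a difference in how the films were cast and dried. Assuming these are cylinders, vertical rods indicate standing domains, while arcs mean a spread of tilts. In polystyrene-polylactide, solvent and evaporation rate strongly affect orientation, and annealing may not erase that history at 150 nm. Match the student's solvent, concentration, coating speed and delay before annealing, then compare fast drying with slow drying under a cover.

Next come the anneal and substrate. Check the real sample temperature or, for solvent annealing, the swelling and how quickly the vapor is removed. Copy any brush or cleaning treatment too, since polylactide favors bare oxide.

The polymer may also have aged, because polylactide hydrolyzes in damp storage and degrades when overheated. A shifted peak spacing is a clue, and size exclusion chromatography against the original trace is the better test. If it has changed, use fresh material and dry solvent.

The quickest check is to measure one of the student's films beside yours at the same incidence angle, just above the polymer's critical angle. If both give arcs, check alignment and whether the original measurement probed only the surface. Otherwise, work through casting first. Ask the student to describe exactly what they did, since details like a second coat or a closed lid rarely reach the notebook.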